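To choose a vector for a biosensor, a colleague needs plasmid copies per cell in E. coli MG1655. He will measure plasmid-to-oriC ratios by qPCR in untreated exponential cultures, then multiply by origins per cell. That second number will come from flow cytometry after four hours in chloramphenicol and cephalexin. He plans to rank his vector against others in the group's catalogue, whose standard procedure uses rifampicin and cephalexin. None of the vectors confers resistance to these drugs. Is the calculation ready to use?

Origin counts can depend on the antibiotic used. In MG1655, chloramphenicol can give about a quarter more than rifampicin despite clean peaks, and his plasmid figure would rise in proportion. Since experience varies from lab to lab, he should measure the gap himself. He should split three cultures between rifampicin (300 µg/ml) and chloramphenicol (200 µg/ml), both with cephalexin (36 µg/ml), and compare mean counts after at least four hours at 37 °C. Unless they match, he should rank his vector using the rifampicin count, with completion confirmed and the drug stated.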